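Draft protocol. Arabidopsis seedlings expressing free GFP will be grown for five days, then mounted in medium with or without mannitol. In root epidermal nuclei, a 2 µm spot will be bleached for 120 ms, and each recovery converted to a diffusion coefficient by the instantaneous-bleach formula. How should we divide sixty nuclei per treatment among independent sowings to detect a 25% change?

Comments. The replication is built around a single rate fitted to a possibly mixed population. A lagging minority biases such a rate, and repetition only tightens the interval around the wrong value. If mannitol left a few percent of GFP moving slowly, D could fall by your target amount although the rest moved as before. Ignoring movement during bleaching also lowers D. Reports of such a pool conflict, and in roots it is only a suspicion, so check before fixing numbers:

1. Record pilot recoveries, including their tails.
2. Simulate the real bleach and imaging delay inside each nuclear outline.
3. Fit one component per treatment and inspect the averaged early residuals.
4. Add a slow pool only if it removes a mismatch that recurs across sowings.
5. Plan replication from the variation between sowings, comparing fast D and slow fraction separately.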